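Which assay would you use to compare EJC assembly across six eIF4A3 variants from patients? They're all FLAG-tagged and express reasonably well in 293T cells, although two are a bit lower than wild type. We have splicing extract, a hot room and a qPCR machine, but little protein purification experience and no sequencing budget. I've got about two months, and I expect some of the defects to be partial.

I'd use in vitro splicing of a radiolabelled substrate followed by FLAG IP. It measures deposition directly, can resolve partial defects and needs no purified protein.

1. Make whole-cell extracts from 293T cells expressing each variant, wild type and empty vector. Match FLAG levels by adjusting the DNA transfected or diluting with empty-vector extract.
2. Splice MINX or a similar substrate for 60 to 90 minutes at 30°C, starting with about 30% nuclear extract and 20% 293T extract. Titrate wild type first, since saturation hides partial defects.
3. Save 10% as input and split the rest. IP half in 150 mM NaCl with 0.1% NP-40, and half with 1% Empigen BB added during binding and washes. The locked EJC survives Empigen without crosslinking, while eIF4A3 merely recruited to spliceosomes comes off. Run the RNA on a denaturing gel.
4. Divide IP by input for the spliced mRNA band alone, because in mild buffer eIF4A3 also brings down intermediates through the spliceosome. Include an intronless RNA as background. Compare each variant with wild type in both buffers, since some may assemble but be less stable in Empigen.
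5. Compare three independent extract preparations, with wild type on every gel.

Allow two weeks for setup, four for replicates and two for repeats. Alongside, blot RNase-treated FLAG IPs for MAGOH, Y14 and CWC22, which helps separate faulty core assembly from faulty recruitment.

If the mixed extracts splice poorly by week three, switch to FLAG RNA IP and qPCR in cells, comparing spliced and intronless transcripts. That is easier to set up, but noisier for small differences.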